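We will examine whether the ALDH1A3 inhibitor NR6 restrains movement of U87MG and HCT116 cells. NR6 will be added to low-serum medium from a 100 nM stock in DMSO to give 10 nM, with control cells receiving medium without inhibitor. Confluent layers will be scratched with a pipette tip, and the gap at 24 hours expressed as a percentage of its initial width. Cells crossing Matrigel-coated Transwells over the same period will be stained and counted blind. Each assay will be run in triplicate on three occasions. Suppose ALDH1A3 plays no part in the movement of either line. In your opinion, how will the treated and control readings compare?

If ALDH1A3 has no role in movement, a selective inhibitor should leave both assays unchanged, provided the cultures differ only in the inhibitor. Here they don't. Reaching 10 nM from a 100 nM stock is a tenfold dilution, so the treated medium will contain 10% DMSO while the control contains none.

That is roughly a hundred times the usual 0.1% vehicle level. Over 24 hours, particularly in low serum, 10% DMSO disturbs membranes and the cytoskeleton, halts proliferation and causes substantial rounding, detachment and death. Both U87MG and HCT116 will be affected. Fewer cells will advance into the scratch, and fewer will survive to cross the Matrigel. Blind counting and three repeats will simply measure this solvent effect reproducibly.

The remedy is a stock of at least 10 µM, so that a 1:1,000 or greater dilution gives 10 nM, with the same DMSO concentration in the controls and viability measured in parallel. Adding 10% DMSO to the controls would not rescue the experiment, because both groups would be too damaged to be informative.

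As written, the treated scratches will remain near their starting width, or widen as cells detach, while the control gaps narrow, and the treated Transwells will show far fewer cells. NR6 will appear to inhibit migration and invasion strongly in both lines, even though ALDH1A3 plays no part.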